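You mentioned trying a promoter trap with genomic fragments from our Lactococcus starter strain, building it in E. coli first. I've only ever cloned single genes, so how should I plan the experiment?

Plan it as an ordinary ligation, scaled up to keep thousands of different clones. I'd use an E. coli and Lactococcus shuttle vector with a promoterless chloramphenicol resistance gene, an upstream terminator and a separate selection marker. A fluorescent reporter is better if you mainly want to rank strengths.

Partially digest about 10 µg of genomic DNA with Sau3AI, testing enzyme dilutions first, and gel-purify fragments of 0.3 to 1 kb. Ligate into BamHI-cut, dephosphorylated vector at about 3:1 insert to vector, then electroporate high-efficiency DH10B. Run a pilot with a vector-only control and check 20 colonies by PCR, scaling up once at least 80% have inserts.

Aim for about 50,000 clones to cover a 2.5 Mb genome in both orientations. Select only for the backbone at this stage, since activity in E. coli is an unreliable guide. Scrape the plates, freeze some cells and prep the rest directly, as liquid growth skews the library.

Electroporate the pool into Lactococcus, select on GM17 at 30 °C, then replate on 5, 10 and 20 µg/mL chloramphenicol alongside an empty vector control. Sequence and retest the hits.

Test your starter's transformation efficiency before building anything, since that is the usual bottleneck. If it's poor, screen in MG1363. Cloning directly into that strain can also recover strong promoters that E. coli won't tolerate.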